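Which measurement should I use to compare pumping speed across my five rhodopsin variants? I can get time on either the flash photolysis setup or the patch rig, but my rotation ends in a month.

Use flash photolysis, assuming you can get coloured membranes or protein for all five. It gives photocycle kinetics independently of expression, and the measurements should fit into about a week. Patch current amplitude mixes speed with the number of pumps at the surface.

- Use identical conditions, including pH, salt, temperature and detergent or lipid. Aim for a peak absorbance around 0.5, with the transported ion at a fixed concentration.
- Follow ground-state recovery near each absorption maximum, plus M near 400 to 410 nm and O around 600 to 650 nm.
- Average 20 to 50 flashes, spaced by at least five times the slowest time constant.
- Fit the wavelengths together and compare the dominant recovery time, ideally across three preparations.

Run your reference protein in week one, measure the variants over the next two, and keep the last for repeats. Solubilised membranes often suffice if purification would hold you up.

A fast cycle doesn't prove transport, so add a simple light-driven pH assay in cell suspensions. Patching is the better choice if the variants only express in mammalian cells or you care about voltage dependence, provided you can already patch. In that case, compare the current's decay after light-off at one voltage, in eight to ten cells per variant.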